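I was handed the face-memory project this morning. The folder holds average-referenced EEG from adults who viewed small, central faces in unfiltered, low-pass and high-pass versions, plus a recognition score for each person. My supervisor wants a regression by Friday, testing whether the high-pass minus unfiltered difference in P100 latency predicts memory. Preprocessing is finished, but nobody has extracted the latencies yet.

High-pass faces like these can produce a negative deflection at O1, Oz and O2 while the other versions produce a positive one. If I took maxima there, my predictor could be a rebound's latency minus a real P100's.

So I'll use PO7 and PO8 throughout. Reports are mixed, and I need to see what happened here. I'll plot all five sites and maps near 100 ms for each condition, keeping only sites that always peak positively. The overall average could mask a reversal, and the memory scores must not influence my choice.

I can't presume the sign of my difference score, or which peak is taller, because both vary between labs. Clipping late peaks would also compress the predictor. I'll start all conditions at 60 to 140 ms and extend until every peak fits comfortably.

Then I'll take each person's highest local maximum per condition and electrode, confirm it precedes the N170, and check missing peaks for inversion. Only then will I subtract and regress. Residual overlap means I still can't call the predictor processing speed.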